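Cells of different lineages and ages often wear the same markers, so a selection rule that is clean in one place can be mixed in another.

One combination of two surface markers yields glial progenitors from spinal cord. From embryonic rat dorsal forebrain it yields mainly neurons, and an extract of the supposedly pure cells gives a largely neuronal RNA profile.

The genetic tool Cdh5-CreERT2 tags the lining of mouse blood vessels. In placenta it additionally tags some trophoblast, a separate tissue, probably because the same gene is on there. Measurements of fetal vessels then include tissue that isn't vessel.

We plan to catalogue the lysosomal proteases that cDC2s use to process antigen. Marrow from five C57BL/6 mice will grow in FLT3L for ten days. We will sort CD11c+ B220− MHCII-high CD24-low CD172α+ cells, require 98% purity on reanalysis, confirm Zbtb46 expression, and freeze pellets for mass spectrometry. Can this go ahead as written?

A marker rule decides what enters the pellet, and after lysis every cell that met it becomes part of one profile.

- **The rule:** The cDC2 gate corresponds to the glial sort and the vessel tag.
- **The extra cells:** DC precursors correspond to the neurons and trophoblast.
- **The error:** Precursor proteases would be listed as cDC2 machinery.

One difference affects the remedy. These extra cells belong to the wanted lineage, so the lineage marker Zbtb46 cannot expose them. Reanalysis merely repeats the rule.

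Change the sort first. About half this gate can be CD115+ CX3CR1+ precursors, which are good at capturing antigen and bad at priming T cells. That proportion rests on one laboratory's cultures, so record your own. Add CD115, CX3CR1 and CD83, keep cells cold, and draw boundaries from fluorescence-minus-one controls. Collect CD115− CX3CR1− cDC2s as separate CD83+ mature and CD83− immature pellets, and run the double positives alongside to learn which proteases come from which cells.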